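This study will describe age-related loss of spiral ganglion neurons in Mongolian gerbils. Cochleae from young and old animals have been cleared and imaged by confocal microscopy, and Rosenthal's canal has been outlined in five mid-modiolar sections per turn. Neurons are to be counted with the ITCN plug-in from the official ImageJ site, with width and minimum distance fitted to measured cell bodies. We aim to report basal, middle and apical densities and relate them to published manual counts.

The download source of the plug-in requires a change to this analysis. The ImageJ site's version reportedly offers no detection threshold and operates at 0.0, probably accepting faint intensity peaks as cells. Fitting the size parameters does not prevent this, and in guinea pig tissue counts can be expected to run roughly 60% too high.

We will therefore install the version from the Center for Bio-Image Informatics at UC Santa Barbara and count both age groups at threshold 0.1. Any sections already processed will be recounted.

An observer blind to age and to the automated results will count a subset of the same outlines by hand. For each turn, we will divide the manual total by the automated total and multiply that turn's counts by this ratio. We will not borrow the guinea pig multiplier of 0.63 for counts made at 0.0, because it has little validation and may not suit gerbils.

Density will be 10,000 × count / area in µm². The report will state the plug-in's source, threshold and calibration factors.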